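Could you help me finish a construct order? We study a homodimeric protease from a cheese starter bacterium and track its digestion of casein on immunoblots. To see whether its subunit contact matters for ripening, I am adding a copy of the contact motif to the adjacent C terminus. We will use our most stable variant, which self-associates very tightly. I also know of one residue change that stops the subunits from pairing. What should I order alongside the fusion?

Most people would put that residue change in the tail, yet such a tail can still stop digestion entirely. It stays anchored next to an unmutated site, which compensates for poor affinity. Your tightly associating variant offers no guarantee, as it may clasp the tail more firmly too.

Order a scramble with identical composition and linker, moving the contact residues out of position. Run it beside the unfused variant and native fusion, equally concentrated in your ripening buffer. Trust the block if only the native fusion loses activity. The precedent is one enzyme, so recheck whenever conditions change.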